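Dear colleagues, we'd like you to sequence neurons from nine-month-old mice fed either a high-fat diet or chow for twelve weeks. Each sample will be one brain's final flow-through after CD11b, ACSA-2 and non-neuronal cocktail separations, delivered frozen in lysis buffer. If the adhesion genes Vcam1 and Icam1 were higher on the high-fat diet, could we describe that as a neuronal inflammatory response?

Thank you for the outline. Your last separation works by elimination, so the product contains the intended cells plus any that carried too little label to be held back. Once such a mixture is lysed, bulk sequencing can't tell which cell supplied a transcript.

Endothelial cells express both of your genes, and the two glial separations aren't designed to remove them. A diet that activated those cells, or merely increased their carryover, would raise both transcripts, and you would be attributing a vascular signal to neurons.

Whether this affects your preparation has to be tested, as laboratories have had differing outcomes. The cocktail is capable of at least 90% purity in adult brain, but sometimes leaves many endothelial cells or oligodendrocytes. Please run a preliminary sample from each diet for Pecam1, Cldn5 and Olig2 against Map2. Include Kcnj8 for pericytes, which CD31 beads won't target.

If endothelial markers persist, add 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads, for 12 minutes at 2–8°C. This rests on one laboratory's experience, so confirm that the markers drop. If Olig2 persists, try anti-O4 depletion beforehand. Finally, tell us your RNA yields. Below roughly 100 ng, we would use a single low-input method for both diets.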